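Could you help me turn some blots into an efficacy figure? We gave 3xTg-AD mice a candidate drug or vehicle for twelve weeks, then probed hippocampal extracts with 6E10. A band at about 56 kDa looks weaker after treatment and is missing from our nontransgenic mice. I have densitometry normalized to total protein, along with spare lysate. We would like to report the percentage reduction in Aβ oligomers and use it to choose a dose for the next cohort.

A percentage calculated now could credit your drug with clearing Aβ when it actually lowered tau. Your mice express human P301L tau, and tau transgenic brain without human APP can yield a 6E10 band around 55 kDa. Potentially your entire signal is something other than Aβ. The evidence comes from one P301S line and tau binding is unproven, so test it before choosing a dose.

First, obtain age-matched hippocampus from rTg4510 or JNPL3 mice, which share your tau mutation, and extract it identically. Blot it alongside both treatment groups, an APP-only line, wild-type and synthetic Aβ.

Next, probe duplicates with secondary alone and for total human tau. These check for IgG, show whether the band aligns with tau, and establish whether the control contains at least as much tau as your samples, which a negative result requires.

Should the tau-only lane be positive, withhold this band from the efficacy calculation. Subtraction is invalid because the lines express different amounts of tau. Pursue its identity with tau versus mock immunodepletion and Aβ40 or Aβ42 end-specific antibodies.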